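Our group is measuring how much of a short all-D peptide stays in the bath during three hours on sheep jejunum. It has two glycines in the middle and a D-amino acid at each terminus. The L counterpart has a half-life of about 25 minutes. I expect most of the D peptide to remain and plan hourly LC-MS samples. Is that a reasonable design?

The usual first choice is a simple time course that assumes good stability, and it suits this peptide. That assumption can fail when a terminus is an unblocked glycine, which is achiral and can still be trimmed, sometimes leaving only about twice the L half-life. Your glycines are internal and both ends are D-residues, so that estimate does not apply.

Sample at zero and hourly, divide each concentration by the initial value, and include a tissue-free adsorption control. Stability reports vary among laboratories, so let those samples confirm your expectation.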